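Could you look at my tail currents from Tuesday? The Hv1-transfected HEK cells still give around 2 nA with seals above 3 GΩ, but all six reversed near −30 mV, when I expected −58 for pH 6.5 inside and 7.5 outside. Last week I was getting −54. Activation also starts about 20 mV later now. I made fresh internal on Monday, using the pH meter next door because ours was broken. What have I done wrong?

Your new internal is probably near pH 6.9 to 7.0. That would explain both the 24 mV reversal shift and the later activation, since Hv1 gating moves about 40 mV per pH unit.

1. Suspect the borrowed meter first. Recheck the internal and bath on another meter, freshly calibrated with pH 4 and 7 standards at room temperature. If it's off, remake the internal, or use last week's if any remains.
2. If both read correctly, check the buffer you weighed out. Too little lets the cell alkalinize during pulses, so reversal will worsen with longer prepulses. Use about 100 mM MES or Bis-Tris.
3. Failing that, rechloride the wires and check the offset, which could also shift both measurements.

Your cells and seals sound fine.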